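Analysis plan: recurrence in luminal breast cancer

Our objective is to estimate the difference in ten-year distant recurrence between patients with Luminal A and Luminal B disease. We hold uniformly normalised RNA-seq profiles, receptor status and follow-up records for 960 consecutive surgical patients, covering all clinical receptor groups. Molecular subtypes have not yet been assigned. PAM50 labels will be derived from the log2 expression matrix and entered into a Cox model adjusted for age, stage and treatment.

Centring on a random subset, even a large one matched for oestrogen receptor status, leaves about one label in twenty differing between runs, because many tumours sit nearly midway between centroids. Our comparison groups would therefore depend on the seed.

Median-centred calls will serve only to group all 960 tumours provisionally. For each gene, we will compute every subtype's mean and average these equally, excluding Normal-like if rare. We will subtract that average from the original log2 matrix and reclassify before modelling recurrence. Ten independent restarts will test whether pairwise disagreement approaches the expected 1%.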